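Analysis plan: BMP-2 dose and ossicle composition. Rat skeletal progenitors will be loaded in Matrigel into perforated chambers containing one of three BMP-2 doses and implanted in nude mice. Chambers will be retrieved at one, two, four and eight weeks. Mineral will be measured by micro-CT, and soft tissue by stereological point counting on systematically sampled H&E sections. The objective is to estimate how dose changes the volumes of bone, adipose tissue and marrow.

Conventional point counting assigns clear round profiles to fat and densely nucleated areas to marrow. Here, retained gel can satisfy the first rule through week eight, and inflammation can satisfy the second. If dose affects gel clearance, it could create a false effect on fat that additional counting would never correct. We will therefore validate the categories first.

1. **Allocation.** At retrieval, we will set aside fresh tissue for cytometry and frozen tissue for lipid staining before embedding the remainder. Lipid lost during paraffin processing cannot be recovered.

2. **Adipose volume.** This is the decisive check. Every graft will receive perilipin immunostaining and frozen-section Oil Red O. Runs will be accepted only if identically processed adipose controls are positive. The adipose fraction will equal points on perilipin-bordered profiles divided by all points on the graft in those sections, provided lipid staining corroborates it.

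3. **Other clear profiles.** Those negative with both stains will be tabulated as non-adipocytic, probably residual matrix. Those without valid staining will remain undetermined. Neither category will count toward fat.

4. **Cellular regions.** Using host femur as the reference, we will require erythroid, granulocytic and lymphoid precursors, megakaryocytes and sinusoids. Endomucin and CXCL12 staining will provide supporting evidence.

5. **Persistence.** Cytometry will track whether inflammatory cells decline while lineage-negative, Sca-1-positive, c-Kit-positive cells persist. CD34 and CD16/32 will resolve myeloid and erythroid progenitors. Late acquisitions will be sized to detect roughly one cell in a thousand, as a planning guide only.

6. **Origin.** Rat RT1a will be co-stained with osteopontin, with collagen II at the first two retrievals, and with perilipin wherever fat is confirmed. Mouse-specific CD45 will mark host blood cells.

7. **Interpretation.** Gel identity will remain an inference, and absent fat will not be read as absent potential. Qualifying regions will be termed "marrow-like," since long-term reconstitution is not planned.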